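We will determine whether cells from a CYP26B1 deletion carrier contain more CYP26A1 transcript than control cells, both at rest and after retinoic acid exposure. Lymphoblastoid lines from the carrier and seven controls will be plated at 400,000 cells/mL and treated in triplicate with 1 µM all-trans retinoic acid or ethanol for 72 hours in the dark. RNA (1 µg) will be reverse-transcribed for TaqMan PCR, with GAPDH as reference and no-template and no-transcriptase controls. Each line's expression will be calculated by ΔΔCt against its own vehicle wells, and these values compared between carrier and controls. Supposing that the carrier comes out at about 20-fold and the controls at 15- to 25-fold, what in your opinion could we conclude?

The obvious reading is that the carrier is normal. Its 20-fold value sits in the middle of the control range of 15- to 25-fold, which seems to say that losing a copy of CYP26B1 brings no compensating rise in CYP26A1.

The difficulty is the calibrator. Each line is divided by its own vehicle wells, so every line's resting value becomes 1 by definition, and the treated value reports only fold induction. The stated question is about the amount of transcript, and any difference between lines that is present in both conditions cancels out. For example, a control could go from 1 unit to 20 while the carrier goes from 5 units to 100. Both would score 20-fold, although the carrier has five times as much transcript at rest and after treatment. A carrier with less transcript throughout could give the same score too.

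The existing Ct values can answer the question without new cultures. Calculate ΔCt as CYP26A1 minus GAPDH for each line, and compare the carrier with the controls separately for vehicle and for retinoic acid. If relative quantities are wanted, use one common calibrator, such as the mean ΔCt of the vehicle-treated controls. This requires GAPDH to be comparable across lines and treatments, and resting CYP26A1 to be within the assay's quantifiable range. The carrier should be judged against the spread of the seven control lines, since its triplicate wells still represent one person.

What holds is the narrower conclusion that this carrier's line induces CYP26A1 by about the same factor as controls after 72 hours in 1 µM retinoic acid. Whether it contains more transcript, either at rest or after exposure, remains unanswered until the data are reanalysed on a common scale.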